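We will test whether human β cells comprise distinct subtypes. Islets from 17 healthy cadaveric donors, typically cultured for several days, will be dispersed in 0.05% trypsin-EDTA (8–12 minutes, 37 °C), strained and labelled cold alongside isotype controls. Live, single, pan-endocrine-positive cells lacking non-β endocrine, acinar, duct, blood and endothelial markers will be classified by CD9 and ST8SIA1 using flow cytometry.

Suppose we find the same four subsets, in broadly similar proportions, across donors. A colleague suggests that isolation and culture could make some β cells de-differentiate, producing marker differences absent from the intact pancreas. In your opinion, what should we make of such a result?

Let's follow one β cell. It endures ischaemia and collagenase, loses its blood supply and nerves, then spends days in medium, perhaps short of oxygen in the islet core. It keeps its endocrine neighbours, but may turn down some maturity genes. Next come roughly ten minutes in trypsin, followed by cold labelling, which largely stops trafficking and new expression.

Could trypsin manufacture the negative subsets? It can clip epitopes, but the exposure is mild and CD9 is compact and relatively protease-resistant. We would expect uneven digestion mainly to smear staining, rather than repeatedly produce four populations.

Culture deserves more thought, because days are enough to change surface proteins. Isotype controls cannot see that, and a shared procedure could cause a shared artefact. However, to explain the whole result, de-differentiation would have to split initially uniform cells along two marker axes, in similar proportions, despite differences in ischaemia, isolation and culture time among 17 donors. We would expect progressive damage to vary with those histories. Cells in intact, briefly cultured islets also generally retain their β identity. Some drift in proportions is therefore more plausible than creation of the entire pattern.

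We should read the result as reproducible β-cell heterogeneity that probably predates isolation. To answer our colleague directly, we would stain intact pancreas sections for insulin, CD9 and ST8SIA1, expecting to find all four combinations. Calling them stable, functionally distinct subtypes would further require showing that sorted cells differ in behaviour and keep their identities.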